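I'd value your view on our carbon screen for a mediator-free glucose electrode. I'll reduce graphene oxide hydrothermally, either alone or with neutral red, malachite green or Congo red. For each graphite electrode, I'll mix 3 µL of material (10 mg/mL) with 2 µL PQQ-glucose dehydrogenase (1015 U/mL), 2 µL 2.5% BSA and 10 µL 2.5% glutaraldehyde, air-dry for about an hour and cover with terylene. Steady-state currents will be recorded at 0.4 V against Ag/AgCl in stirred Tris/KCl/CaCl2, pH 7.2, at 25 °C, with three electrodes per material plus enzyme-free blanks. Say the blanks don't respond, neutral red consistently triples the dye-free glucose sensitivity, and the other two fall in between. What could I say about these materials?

The silent blanks tell me that the glucose current needs the enzyme. Could drying and crosslinking simply leave more active enzyme on one carbon? Every electrode gets the same roughly 2 units, albumin, glutaraldehyde and cover, so much of the loss should be shared. Some surfaces may still preserve enzyme better, which would matter if you claimed threefold faster electron transfer. For a screen, though, keeping enzyme active is part of being a good support, and it wouldn't change your choice.

You can say that neutral red gives the best electrode material under these conditions, tripling glucose sensitivity without added soluble mediator, while malachite green and Congo red give smaller gains. Take neutral red forward.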